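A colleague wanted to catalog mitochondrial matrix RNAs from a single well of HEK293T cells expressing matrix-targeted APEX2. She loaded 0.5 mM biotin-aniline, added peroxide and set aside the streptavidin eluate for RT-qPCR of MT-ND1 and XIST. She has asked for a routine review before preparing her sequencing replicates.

Her dose, inherited from protein labeling, probably sacrifices RNA she cannot spare. She should load 5 mM biotin-aniline for 30 minutes at 37°C, give 1 mM peroxide for 10 seconds, then quench and extract immediately. She can expect more matrix RNA with similar specificity and little harm from the probe itself. Biotin-phenol is no substitute, since at 5 mM it captures substantially more off-target RNA. The best dose remains unsettled, so she should run both biotin-aniline concentrations and adopt the higher if MT-ND1 recovery improves without lowering its ratio to XIST recovery.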